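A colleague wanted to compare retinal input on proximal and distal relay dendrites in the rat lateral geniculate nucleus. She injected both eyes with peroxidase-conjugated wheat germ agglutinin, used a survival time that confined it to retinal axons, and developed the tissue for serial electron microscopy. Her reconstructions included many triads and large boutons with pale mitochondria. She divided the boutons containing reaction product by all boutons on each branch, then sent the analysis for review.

Interneuron dendritic terminals, called F2 boutons, can match retinal boutons in volume and can have pale or ambiguous mitochondria. This matters when origin is judged from appearance, particularly in triads, where both kinds contact the same dendrite. In that setting, each candidate must be examined for incoming synapses and followed toward its parent process.

Her assignments, however, rest on tracer carried from the eyes and confined to retinal axons. An F2 bouton cannot enter her numerator merely by looking pale. Her approach is right, and the additional tracing is unnecessary. She can finish along the usual lines.

1. List every bouton that synapses on each reconstructed branch, counting it once even if it has several release sites. Call this total N, and keep boutons without mitochondria in it.
2. Look for reaction product through consecutive sections of each bouton, since a single profile can miss it. Call the number of labeled boutons L.
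3. Apply no minimum volume. Small terminals containing tracer are retinal too, and dropping them would lower the estimate.
4. Calculate L/N for each branch order, giving the counts beside the fraction.
5. Present dendrites with and without triads separately, so that a difference between dendrite types is not mistaken for an effect of distance from the soma.
6. Describe the injections and the extent of labeling, as in any tracer experiment, since unfilled terminals go uncounted.

The evidence that F2 boutons resemble retinal ones comes from limited mouse material, and findings vary among labs. Should she ever want to omit the tracer, she should first score mitochondria blind in confirmed rat interneuron terminals to see how often they look pale. The present comparison can go ahead as she designed it.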